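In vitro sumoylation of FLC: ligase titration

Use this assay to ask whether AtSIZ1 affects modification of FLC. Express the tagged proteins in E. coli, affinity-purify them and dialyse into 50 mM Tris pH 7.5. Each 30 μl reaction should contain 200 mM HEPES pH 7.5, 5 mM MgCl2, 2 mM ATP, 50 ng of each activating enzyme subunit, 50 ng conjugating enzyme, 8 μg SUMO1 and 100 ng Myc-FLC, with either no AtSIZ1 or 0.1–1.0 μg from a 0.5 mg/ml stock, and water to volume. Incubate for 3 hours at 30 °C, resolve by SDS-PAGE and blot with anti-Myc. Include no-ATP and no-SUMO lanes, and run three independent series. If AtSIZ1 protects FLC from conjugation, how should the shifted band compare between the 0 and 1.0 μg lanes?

Your readout is the share of Myc-FLC that carries SUMO, so it helps to ask what else changes as AtSIZ1 goes in. One thing is dialysis buffer, since water makes up the volume. The top dose is 2 μl of stock, which adds about 3.3 mM Tris to 200 mM HEPES at the same nominal pH. That barely changes pH or ionic strength, and Tris does not appreciably bind the magnesium or attack the enzyme thioesters at this level. It is far too little to explain a visible change.

AtSIZ1 can also sumoylate itself and so divert SUMO from FLC. Roughly, though, 8 μg of SUMO1 is 500–700 pmol, against about 10 pmol of AtSIZ1 and at most 4 pmol of FLC. Each ligase molecule would need to consume dozens of SUMOs to drain the pool, which is unlikely, and the 60 nmol of ATP is about a hundredfold excess over SUMO. AtSIZ1 does outnumber the conjugating enzyme at the top dose, so competition for that enzyme could contribute. That bears on the mechanism you claim, but it would not reverse the predicted direction.

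Finally, a shifted band could fade because FLC has moved into larger conjugates. The Myc tag stays with FLC, so extensive modification should show up as a ladder or smear with less unmodified protein. SDS separates any noncovalent FLC–AtSIZ1 complex, and sumoylated AtSIZ1 is invisible to anti-Myc provided it carries a different tag.

If AtSIZ1 protects FLC, the shifted band should be clearly weaker in the 1.0 μg lane than in the zero lane, declining across the intermediate doses. The activating and conjugating enzymes can produce the baseline band without a ligase, roughly 15–20 kDa above Myc-FLC depending on the SUMO tag, and it should be absent without ATP or SUMO. Unmodified FLC should hold steady or rise slightly, with no new higher species.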